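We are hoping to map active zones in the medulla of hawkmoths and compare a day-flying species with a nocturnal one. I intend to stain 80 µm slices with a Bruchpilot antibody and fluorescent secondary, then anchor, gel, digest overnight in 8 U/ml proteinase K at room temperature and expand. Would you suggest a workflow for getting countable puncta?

Budget for staining twice, because a single staining generally looks weaker after expansion. Keep the original round, then repeat both antibodies, with the same dilutions and timing, on the digested gels before expanding. The support for this is anecdotal and comes from honeybees, so moths remain an open question. Using one brain, compare gels with and without the repeat at equal settings and depth, correcting for their individual expansion factors. Include a gel given both secondary incubations without primary. Continue with two rounds only if puncta get brighter and that control stays dark.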